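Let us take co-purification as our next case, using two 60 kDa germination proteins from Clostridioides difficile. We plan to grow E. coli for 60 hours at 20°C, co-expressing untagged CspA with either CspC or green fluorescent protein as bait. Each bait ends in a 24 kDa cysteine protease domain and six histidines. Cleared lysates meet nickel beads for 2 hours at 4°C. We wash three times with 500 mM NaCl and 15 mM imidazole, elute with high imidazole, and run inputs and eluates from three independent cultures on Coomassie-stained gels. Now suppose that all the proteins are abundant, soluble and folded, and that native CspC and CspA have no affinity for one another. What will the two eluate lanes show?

Nickel beads retain the histidine-tagged baits, so the first step is to work out their sizes. CspC plus the protease domain comes to about 84 kDa, and green fluorescent protein plus the same domain comes to about 51 kDa. Untagged CspA, at 60 kDa, should resolve from both and can reach the eluate only by binding a bait or the resin.

One possibility is that the bulky tag helps to hold CspA. If the tag bound it directly, CspA would appear with both baits. To give a band with CspC alone, the fusion would have to create a new joint binding surface, stable enough to survive three washes in 500 mM NaCl. With no native affinity to build on and all the proteins folded, that is very unlikely.

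A second possibility is that the protease domain cuts itself off during the long expression, separating the bait from its histidines. This type of tag is activated by inositol hexakisphosphate, which E. coli does not make and the procedure does not add. Cleavage should therefore be minor, giving at most a faint band near 25 kDa.

Finally, abundant CspA could stick nonspecifically, or a host protein such as GroEL could mimic it near 60 kDa. Soluble, folded proteins offer little scope for aggregation or chaperone binding, and the salt and imidazole washes remove most weakly bound material. Any residue should be faint and far below the bait in intensity.

The CspC eluate will therefore show one dominant band at about 84 kDa, and the control eluate one dominant band at about 51 kDa. Neither will contain a substantial CspA band at 60 kDa, although it will be obvious in both inputs. Apart from a few faint background bands, each lane will contain only its bait, correctly reporting the absence of an interaction.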